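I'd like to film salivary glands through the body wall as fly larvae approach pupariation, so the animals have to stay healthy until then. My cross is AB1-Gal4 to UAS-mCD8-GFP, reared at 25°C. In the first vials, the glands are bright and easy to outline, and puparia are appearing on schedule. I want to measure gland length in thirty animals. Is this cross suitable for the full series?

The standard choice is a catalogued gland driver such as AB1, whose weakness is probable expression in vital tissues too. That matters with UAS-hid, where no larvae survive and you would need GawB-derived hsp70-Gal4 without heat shock instead. Your transgene is simply a membrane marker, and your animals are pupariating normally, so keep AB1. Expand the cross at 25°C in uncrowded vials, select wandering larvae, and keep them moist while filming. Identify the glands by their shape and position, and measure all thirty animals with the same settings.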